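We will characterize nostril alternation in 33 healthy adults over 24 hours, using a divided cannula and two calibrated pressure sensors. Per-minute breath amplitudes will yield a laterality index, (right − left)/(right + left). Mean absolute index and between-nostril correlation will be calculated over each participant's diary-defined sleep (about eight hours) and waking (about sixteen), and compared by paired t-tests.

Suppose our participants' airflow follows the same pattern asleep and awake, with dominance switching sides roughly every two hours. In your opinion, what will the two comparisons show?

The sleep window is half as long as the waking one, so it is worth asking whether duration alone could separate the summaries. That would matter if the shorter window captured only part of a cycle, because a stretch spent on one side can miss much of the reciprocal change between nostrils.

Here, switching every two hours gives a full cycle of about four hours. Sleep covers roughly two cycles and waking roughly four, so both sample each side's dominance and the transitions. Mean absolute index is an average of per-minute values, and its expectation does not grow or shrink with recording length. Correlation can be biased in short, slowly varying records, but with two full cycles that bias should be slight relative to differences between participants. The sleep estimates will be somewhat noisier, which a paired t-test accommodates.

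Both comparisons should therefore show no meaningful difference. Dominance strength will be similar asleep and awake, as will the between-nostril correlation, which should be negative where alternation dominates. Neither test is expected to be significant, beyond the usual chance of a false positive.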